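Dear student,

You might think a chemical cleared if bacteria exposed to it make their usual pigment in every medium tried. But inhibition of the pigment pyoverdine can be invisible in microplates and plain in shaken flasks, possibly because oxygen-poor wells already hold production down. Varying one condition gives no protection against a limitation that all the trials retain. Now to your plan.

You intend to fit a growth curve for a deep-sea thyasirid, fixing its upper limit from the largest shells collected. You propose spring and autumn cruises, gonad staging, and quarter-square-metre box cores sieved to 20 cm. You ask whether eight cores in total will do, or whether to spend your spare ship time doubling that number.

Your seasons and replicates are the media, and your corer is the microplate. Large clams could be missed throughout, perhaps being deep, scarce or patchy, and your curve would level off too low. Even sixteen cores without one could not exclude about 0.75 per square metre within the sieved layer.

Uniformly small thyasirids, however numerous or ripe, don't establish where growth ends. Spend the spare time on deep-digging trawls that recover abundant sediment, and sieve your eight cores' lower layers separately. Large individuals may differ in shape, so identify them by larval shell or DNA. If trawling is impossible, leave the upper limit unfixed and report only the largest size observed.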